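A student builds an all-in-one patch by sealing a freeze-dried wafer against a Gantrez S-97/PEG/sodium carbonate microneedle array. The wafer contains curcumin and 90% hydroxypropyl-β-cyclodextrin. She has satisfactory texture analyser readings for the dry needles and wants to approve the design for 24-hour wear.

The wafer will soak a Gantrez gel in concentrated cyclodextrin.

**Why does that matter?** This combination can shed needle tips into skin within a day, however strong the dry needles are.

**How should she check?** Evidence is sparse and concerns tablets, so she should apply complete patches to excised skin for 24 hours, including glucose-wafer controls. She should then examine the unwiped skin and needles microscopically.

**What if only cyclodextrin wafers cause breakage?** She should switch to PVA/PVP crosslinked with citric acid and retest that pairing.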